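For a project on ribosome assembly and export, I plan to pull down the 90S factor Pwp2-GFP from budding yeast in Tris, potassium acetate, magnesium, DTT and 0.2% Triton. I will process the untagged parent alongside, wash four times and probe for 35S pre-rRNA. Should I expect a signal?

The common worry is RNA sticking to beads, but your untagged parent already measures that.

A subtler issue is that the complex has to hold together outside the cell, where washing can dislodge weak partners and hide real binding. With the exportin Crm1 as bait, your buffer can lose 35S and every other pre-rRNA, which is why those pulldowns use phosphate/NaCl with EDTA, fluoride, vanadate and NP-40.

That failure requires an association sensitive to these conditions. Your bait is an ordinary assembly factor, the kind of protein for which this buffer works, and nothing you are measuring depends on retaining Crm1.

So expect clear 35S enrichment over the parent. Keep your buffer, check bait recovery on a fifth of the beads, and extract RNA from the rest.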